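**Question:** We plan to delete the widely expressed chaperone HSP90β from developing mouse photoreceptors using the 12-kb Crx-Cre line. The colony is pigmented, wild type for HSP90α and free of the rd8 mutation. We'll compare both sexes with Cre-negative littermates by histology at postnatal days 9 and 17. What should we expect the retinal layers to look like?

**Best answer:** You're trusting one marker to single out a cell type, and markers are often shared. In sex-reversing mouse gonads, for instance, the staining rule for ovarian granulosa cells also admits a separate population.

Your driver does reach the pigment epithelium and brain. To create a misleading defect, however, the deletion must harm those tissues. When both cytosolic HSP90 paralogs go, this line gives stunting and retinal whorls, probably through such harm. That experiment needs the 219-kb BAC-Crx-Cre, which preserves growth and layering although outer segments fail.

Your mice keep HSP90α, which can cover for the missing paralog, and removing HSP90β alone gives normal retinas with either driver. Expect orderly layers at both ages. Keep your line, confirm protein loss on sections as for any knockout, and run the histology as planned.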